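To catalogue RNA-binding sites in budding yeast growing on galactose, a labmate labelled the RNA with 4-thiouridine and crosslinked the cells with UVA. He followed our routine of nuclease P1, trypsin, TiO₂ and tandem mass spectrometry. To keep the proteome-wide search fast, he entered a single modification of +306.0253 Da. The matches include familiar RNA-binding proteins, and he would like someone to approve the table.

Familiar proteins are reassuring, but they say nothing about what was missed. He chose the monophosphate expected from P1, whereas the top adduct in this workflow can carry a second phosphate. Even a minimal search needs +385.9916 Da (4-thio-UMP − H₂S + HPO₃) as well as his original mass. Spending the computing time on intact dinucleotides would not retrieve these peptides.

Before approval, he should rerun with both masses as cleavable adducts on any residue, allowing two or more missed cleavages and filtering to 1% false discovery rate. He should then count each form, since the expected ranking rests on a single laboratory's experience.

The extra mass could also reflect a phosphorylated peptide. He can test this by giving a matched sample lambda phosphatase, which works poorly on nucleotides. Ordinary phosphopeptides, searched separately, should largely disappear, while a nucleotide diphosphate should stay prominent. If both disappear, he should suspect phosphopeptides. Individual table entries still require several fragments ruling out phosphorylation of serine, threonine and tyrosine.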